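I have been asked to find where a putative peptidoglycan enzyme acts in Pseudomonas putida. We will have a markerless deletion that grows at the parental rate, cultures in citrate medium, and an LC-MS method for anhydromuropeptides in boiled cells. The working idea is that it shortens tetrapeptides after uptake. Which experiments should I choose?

Growth differences often confound metabolite comparisons, but these strains will grow alike.

Our available assay samples leftovers, though, and leftovers can differ simply because the original material differed. If this protein is a periplasmic L,D-transpeptidase, deleting it could leave fewer tripeptide stems in the wall and hence in its fragments. I would see a tetrapeptide shift and wrongly place a carboxypeptidase in the cytoplasm. Both deletions produce that shift in Acinetobacter baumannii, although for P. putida I can only suspect it.

So I'll examine muramidase-digested sacculi for lost 3-3 links and tripeptide stems, remembering that redundant transpeptidases could mask a loss. I'll measure UDP-MurNAc-tetrapeptide, which should accumulate after failed trimming if this Mpl accepts tetrapeptides. I'll also block AmpG-mediated import in parent and mutant, then compare cells and supernatants. If the enzyme works after uptake, the anhydro-tetrapeptide difference should vanish. If it persists, I'll look for a reaction that precedes import.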